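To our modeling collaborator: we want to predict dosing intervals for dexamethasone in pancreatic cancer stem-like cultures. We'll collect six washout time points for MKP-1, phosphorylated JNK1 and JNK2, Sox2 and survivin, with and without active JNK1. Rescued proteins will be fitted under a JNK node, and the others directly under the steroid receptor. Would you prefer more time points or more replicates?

Before choosing, I'd question the wiring. Your node represents two enzymes, but its outputs are selected by restoring one. If the two serve different targets, those of the unrestored enzyme get detached from the node, however dense the data.

Survivin is the likely casualty, since its suppression probably runs through JNK2. My model would then tie its recovery to steroid removal, and could misjudge the interval if JNK2 recovers late.

Please put the spare samples toward testing for separate isoform roles. I need a selective, verified knockdown of each JNK, with both outputs measured, plus MKP-1 knockdown under dexamethasone and two pan-JNK inhibitors, each given alone. If survivin follows JNK2, falls with the inhibitors and is protected by MKP-1 loss, I'll fit two JNK nodes, keeping the survivin link provisional until you try active JNK2.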